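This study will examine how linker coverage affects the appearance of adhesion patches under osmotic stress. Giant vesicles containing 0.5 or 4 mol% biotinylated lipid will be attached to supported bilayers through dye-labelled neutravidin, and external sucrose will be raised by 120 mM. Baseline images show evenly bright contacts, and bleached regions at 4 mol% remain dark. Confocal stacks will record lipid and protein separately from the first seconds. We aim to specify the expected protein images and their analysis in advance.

Most analysts would begin by predicting an unchanged bright patch at 4 mol%, with any detachment breaking bonds where they stand. We will instead expect dark holes at both coverages. Bleaching reports unforced motion, whereas a water blister stretches bonds enough to expel them intact, even through a crowded layer.

Our shock lies within the 100–150 mM range that readily opens blisters. Their size and spacing should follow √(αz/K), and their fractional reach inward √(D/(RKΔΠ)). The symbols denote Darcy water mobility (α), gap height (z), membrane water permeability (K), gap solute diffusivity (D), patch radius (R) and osmotic pressure jump (ΔΠ). Since crowding lowers α and D, holes at 4 mol% should be smaller, closer together and more peripheral. We will test trends only, as these relations have just qualitative experimental backing.

The primary analysis will match holes to membrane domes and integrate background-subtracted protein signal over the adhered area. A steady bleaching-corrected total will support displacement, and a decline will suggest rupture. Conservation rests on limited evidence, so every vesicle will be checked. Frames beyond the first few minutes will be analysed separately, because budding and breakage may follow.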